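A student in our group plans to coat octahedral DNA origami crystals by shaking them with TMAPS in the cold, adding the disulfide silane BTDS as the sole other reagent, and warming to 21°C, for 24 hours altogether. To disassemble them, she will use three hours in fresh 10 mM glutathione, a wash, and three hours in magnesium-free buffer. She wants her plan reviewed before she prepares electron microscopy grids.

Images of disassembled crystals arise when glutathione disrupts the coating and magnesium removal then destabilizes the DNA. Trouble comes when TEOS is included: even with fivefold more BTDS, the crystal coating does not dissolve. Such blends give different results in different labs and need checking against BTDS alone.

Her recipe has no TEOS, and this coating gives way under her treatment, although much silica can remain. She should judge the lattice against a sample spared glutathione and go ahead as written.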